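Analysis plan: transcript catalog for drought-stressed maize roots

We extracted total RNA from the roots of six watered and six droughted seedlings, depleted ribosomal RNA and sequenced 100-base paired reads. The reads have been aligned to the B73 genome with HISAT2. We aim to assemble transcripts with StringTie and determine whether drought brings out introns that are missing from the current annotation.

Before assembly, we will run EASTR on every alignment file and the guide annotation. HISAT2 can split an unspliced read between nearby repeat copies, inventing an intron that passes motif, overhang and recurrence filters. Total RNA is especially vulnerable, and any transposon expression induced by drought could mimic new splicing. The screen aligns the 100-base windows around each junction's two splice sites, then checks genomic copy number where they match. We will remove alignments supporting flagged junctions, report each treatment's flagged fraction and compare the remaining introns as unproven candidates.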